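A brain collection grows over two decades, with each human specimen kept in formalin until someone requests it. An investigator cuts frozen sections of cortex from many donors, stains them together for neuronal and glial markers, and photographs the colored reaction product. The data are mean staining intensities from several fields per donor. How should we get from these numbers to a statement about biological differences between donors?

Most people would compare the means directly, since every section received identical treatment. But, approximately,

signal = protein present × detection efficiency.

Identical processing equalizes efficiency only if the tissue starts out alike. Formalin keeps altering it, so efficiency is a function E(antibody, fixation years).

First, E must stay well above zero, because no adjustment recovers invisible neurons. For NeuN, rabbit monoclonal Abcam ab177487 is effective at one year but can approach zero by five. Mouse monoclonal ab104224 can remain usable at twenty. Both are monoclonal, so selection must rest on performance in equally old tissue. Start with ab104224 at 1:5,000 after heated citrate retrieval.

Second, E cancels from a ratio between groups only when it is equal in both. Therefore, match their fixation durations. Otherwise, hold imaging constant, average within donors, and fit

intensity = a + b × group + c × fixation years.

Third, each stain needs its own c. Expect negative values for NeuN, Iba1 and Nissl, and possibly a positive one for GFAP. Findings differ among laboratories, so test your oldest and newest blocks and estimate the slopes yourself.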